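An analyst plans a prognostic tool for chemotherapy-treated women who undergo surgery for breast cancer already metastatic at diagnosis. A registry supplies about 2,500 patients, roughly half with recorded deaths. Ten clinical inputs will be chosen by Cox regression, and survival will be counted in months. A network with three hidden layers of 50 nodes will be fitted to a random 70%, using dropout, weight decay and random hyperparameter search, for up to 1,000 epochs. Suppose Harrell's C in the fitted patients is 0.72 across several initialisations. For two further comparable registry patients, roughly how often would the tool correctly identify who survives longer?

My first concern is that 0.72 comes from the patients used for fitting. There are about 1,750 of them, with roughly 875 deaths, against nearly 6,000 network parameters. That is enough capacity to learn noise, and agreement across initialisations does not exclude it, because every run sees the same patients.

Still, I need to ask what the fitting actually did. A network that had extensively memorised outcomes should score far higher on its training data, whereas 0.72 is an ordinary figure for clinical predictors of cancer survival. Dropout and weight decay both shrink the effective model, and ten mostly coarse clinical inputs leave many women with similar profiles, making individuals hard to memorise. With nearly 90 deaths per input, the main effects should be well estimated. A collapse towards chance would require almost all of the 0.22 gain over guessing to be noise, which is implausible here. I would expect a loss of roughly 0.02 to 0.04.

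The preparatory steps also do a little beyond their intended jobs. Cox selection and hyperparameter search both favour chance patterns, but with this many deaths, strong predictors such as receptor status and metastatic site should be chosen reliably, so the added optimism should be small. Counting in months creates some ties, though few when survival spans years. Censoring means that C uses only pairs whose order is known, so it describes ranking within the registry's follow-up and says less about two very long survivors. Restricting the cohort to operated, chemotherapy-treated women limits wider use, but the two new patients come from that same population.

I would expect the tool to pick the longer survivor about seven times in ten, probably around 68 to 70%, compared with 50% by guessing. The untouched 30% of patients will provide the figure to report, with a sampling uncertainty of roughly three percentage points either way.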